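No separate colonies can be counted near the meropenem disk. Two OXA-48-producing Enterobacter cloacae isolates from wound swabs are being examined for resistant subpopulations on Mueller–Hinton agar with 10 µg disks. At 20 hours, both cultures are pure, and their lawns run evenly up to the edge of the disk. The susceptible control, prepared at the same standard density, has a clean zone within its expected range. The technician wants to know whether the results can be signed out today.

Report both isolates as meropenem resistant now, using the 20-hour reading. Record that there was no inhibition zone, conventionally entered as the disk diameter of 6 mm, and state the incubation time. Give the OXA-48 finding on its own line.

An overnight lack of countable colonies can mislead when an OXA-48-like producer has a clear zone. Scattered survivors there may need longer to become visible, so such a plate remains undetermined until it has been read at 40 hours alongside its control.

These lawns, however, reach the disk. The bulk population is already growing where drug exposure is highest, and there is no empty area in which late colonies could emerge. A second night would not change the call. The control's normal zone shows that the disks were active, while the pure cultures and standard inoculum give no reason to suspect a preparation error.

In the field for inner colonies, enter "not applicable, no zone", since a zero could be mistaken for a negative screen. Then release the results through the usual procedure.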